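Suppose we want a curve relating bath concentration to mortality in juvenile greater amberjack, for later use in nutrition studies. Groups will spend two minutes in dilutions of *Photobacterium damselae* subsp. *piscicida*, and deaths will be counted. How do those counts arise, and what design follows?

Death from infection requires exposure, entry and internal growth. Concentration sets exposure, so when skin and mucus restrict entry, raising it may achieve little. With one isolate in 10 g kingfish, brief baths give no consistent dose response until the tail is cut.

To see whether amberjack behave likewise, vary entry alone. With ethical approval, anesthetize two small groups identically, give one a 1–2 mm tail cut, bathe both for two minutes at the highest planned concentration, and house them apart. If intact fish develop enough culture-confirmed disease, build the curve without wounding. If only cut fish do, build it with cut fish.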